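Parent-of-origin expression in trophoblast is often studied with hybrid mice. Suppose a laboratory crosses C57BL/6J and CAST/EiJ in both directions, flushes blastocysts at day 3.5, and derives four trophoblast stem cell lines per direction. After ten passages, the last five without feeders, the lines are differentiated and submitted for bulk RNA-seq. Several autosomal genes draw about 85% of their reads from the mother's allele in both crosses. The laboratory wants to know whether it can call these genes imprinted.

Begin by asking whether any of the mother's cells could be in the sample. In dissected placenta they usually are, because maternal cells bordering invasive trophoblast come away with the fetal tissue. Their specialized transcripts can imitate imprinting even after correction against bulk decidua. These lines, however, came from blastocysts collected before implantation. No invasion interface had formed, and RNA inherited from the egg has long since disappeared. The reads belong to cells of the embryo's genotype, so the ordinary reciprocal analysis applies.

1. Align reads to both parental genomes, or to a reference with the strain variants masked, so that neither allele maps preferentially.
2. Count reads from each allele for every gene in every line, keeping genes with adequate coverage in both crosses.
3. Calculate bias as the C57BL/6J share when that strain is the mother minus its share when it is the father. A gene reading 85% maternal in both directions scores 0.85 − 0.15 = 0.70. A gene that simply favors one strain scores near zero.
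4. Test for a parental effect with independently derived lines as replicates, and adjust for multiple testing. Require a significant absolute bias of at least 0.4 that is consistent across lines.
5. Check that established trophoblast imprinted genes behave as expected, and that the lines retain both parental copies of the relevant chromosomes.

The comparison between cross directions matters most, since one cross alone cannot distinguish a preference for the mother's allele from a preference for her strain's allele.

Genes that pass can be reported as imprinted, with maternal expression, in these trophoblast cultures. There is no need to sequence decidua, subtract a maternal contribution, or stain implantation sites before making that call. Name the culture system in the report, because imprinting can vary with cell type and growth conditions.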